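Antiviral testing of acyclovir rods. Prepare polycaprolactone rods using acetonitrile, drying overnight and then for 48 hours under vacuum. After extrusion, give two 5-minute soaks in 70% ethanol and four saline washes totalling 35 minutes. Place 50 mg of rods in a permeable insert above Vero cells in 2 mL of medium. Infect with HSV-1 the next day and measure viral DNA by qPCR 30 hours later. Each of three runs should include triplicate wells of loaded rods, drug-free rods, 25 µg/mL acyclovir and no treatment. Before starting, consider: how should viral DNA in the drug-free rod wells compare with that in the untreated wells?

The drug-free rods could change viral DNA only by releasing something that affects the cells or virus, or by removing something the infection needs. Because they sit in an insert, they cannot abrade or cover the monolayer.

Solvent carryover is the most obvious possibility. Acetonitrile is volatile, and overnight drying, 48 hours under vacuum and extrusion should leave very little. The ethanol soaks come later, but they are brief and are followed by four washes. Even if the rods retained 1% of their mass as solvent and released all of it, that would be 0.5 mg in 2 mL, or 0.025% by weight per volume. Effects on Vero cells or HSV-1 replication would generally require something roughly twenty or more times higher, and direct inactivation of the viral envelope would require far more still.

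The polymer itself might release acidic breakdown products or adsorb virus. Polycaprolactone hydrolyses over months to years, however, so a little over two days in buffered medium should cause no meaningful pH change. Solid rods weighing 50 mg also offer little surface, which will be coated with medium proteins before infection, and they are separated from the cells by the insert membrane. They would have to capture about half the inoculum to shift the qPCR result by roughly one cycle, which is implausible in this arrangement.

Viral DNA in the drug-free rod wells should therefore be essentially the same as in the untreated wells, within ordinary well-to-well variation. The 25 µg/mL acyclovir wells should be far lower, and a reduction with loaded rods relative to drug-free rods can reasonably be attributed to released acyclovir.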